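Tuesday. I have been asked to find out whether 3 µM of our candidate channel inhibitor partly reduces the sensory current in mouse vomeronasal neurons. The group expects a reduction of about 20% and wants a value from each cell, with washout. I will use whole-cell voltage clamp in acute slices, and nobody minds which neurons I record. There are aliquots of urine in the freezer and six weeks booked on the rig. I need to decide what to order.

I should work out the difference in picoamperes first. Urine at 1:100 activates plenty of cells, but gives about 3 pA at −70 mV. A fifth of that is 0.6 pA, which I could not tell from noise. Going to −100 mV would still leave the whole response under about 15 pA.

So I will order 17β-estradiol 3,17-disulfate, E1050. At just 10 nM it should draw roughly 500 pA from a responsive neuron at −70 mV, leaving me a 100 pA drop to measure. I accept that many days will go on searching the apical layer, because perhaps nine cells in ten will be silent, and possibly far more.

That amplitude has little independent support and comes from InsP3 receptor mutants. Week one is therefore for checking it in our mice with our internal.

I will dilute on the day, match DMSO and try 5 s pulses. Vehicle repeats will tell me the recovery time, rundown and coefficient of variation, and I will pick n pulses per condition so that CV × √(2/n) is below 0.07. Each cell then gets its own 1 − I(drug)/I(control), followed by washout.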